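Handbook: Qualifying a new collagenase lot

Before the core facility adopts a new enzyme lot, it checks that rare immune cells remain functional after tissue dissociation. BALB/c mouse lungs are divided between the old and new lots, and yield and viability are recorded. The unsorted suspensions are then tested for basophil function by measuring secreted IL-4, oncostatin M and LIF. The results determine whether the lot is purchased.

A customary challenge is anti-CD200R3 (Ba13), but functional lung basophils may ignore it at 1 µg/mL, making good enzyme look harmful.

1. Challenge one million unprimed cells per well with 1 µg/mL MAR-1, because targeting FcεRIα can elicit all three cytokines.
2. Include isotype wells for each lot to establish its baseline.
3. Remove supernatants at 3 hours, since waiting until 24 increases background and loses the LIF signal.
4. Try both antibodies on the old lot first, because findings conflict between labs and may not transfer from C57BL/6 mice.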